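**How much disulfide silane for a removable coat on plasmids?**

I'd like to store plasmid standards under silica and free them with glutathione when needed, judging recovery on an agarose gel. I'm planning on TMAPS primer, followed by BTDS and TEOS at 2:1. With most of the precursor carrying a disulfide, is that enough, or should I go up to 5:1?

**Best answer:** Start without TEOS. On DNA origami crystals, even 5:1 produces a coating that doesn't dissolve in glutathione, probably because TEOS reacts faster and leaves little BTDS in most of the shell. TMAPS followed by BTDS alone gives those crystals a protective coating that glutathione can disrupt.

Plasmids are a different material, and groups differ in what they get from blends, so make the comparison yourself. I'd adapt the recipe for individual origami: sixfold TMAPS and then 125-fold undiluted BTDS, both relative to nucleobases, with four days of rotation. The daylong version is a separate recipe for crystals.

Make your blend with the same total dose and timing. Incubate both with and without fresh 10 mM glutathione for three hours, wash, and leave for three more in Tris-acetate-EDTA without magnesium. Run them beside bare plasmid. Unlike origami, plasmids don't fall apart without magnesium, so look for restored migration, which leftover silica could hinder.

Try BTDS alone first, and store your standards in whichever coating releases usable plasmid only after glutathione.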